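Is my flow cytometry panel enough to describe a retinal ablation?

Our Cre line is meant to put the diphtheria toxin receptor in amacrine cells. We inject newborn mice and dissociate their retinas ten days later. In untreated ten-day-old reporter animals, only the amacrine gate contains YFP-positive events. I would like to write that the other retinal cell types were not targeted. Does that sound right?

Gating on endpoint YFP is customary, but it misses populations whose fluorescence has faded, which can happen even though recombination is irreversible. They may have carried enough receptor to die, as very little is required.

Run the panel on newborn reporter retinas and treat even dim populations as possible targets. Then stain sections from dosed animals for dying cells and microglia daily through day ten. Death can surge several days late and be over before harvest, and your line's schedule needs measuring. Confirm suspected losses against injected Cre-negative littermates.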